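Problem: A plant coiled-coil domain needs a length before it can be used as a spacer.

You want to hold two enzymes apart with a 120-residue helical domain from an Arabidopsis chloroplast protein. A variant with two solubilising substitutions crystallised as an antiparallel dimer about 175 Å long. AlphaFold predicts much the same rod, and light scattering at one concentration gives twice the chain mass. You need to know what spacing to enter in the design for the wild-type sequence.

Measure the length and thickness in solution before using 175 Å. If each chain doubles back, the two hairpins can form a four-helix bundle with exactly the same mass and about half the reach. Alternative helix packings have similar energies, so crystallisation and AlphaFold can both select one that does not dominate in solution.

1. Measure the masses of the wild type and the variant over a tenfold concentration range. Solubilising substitutions can change the assembly.

2. Collect size-exclusion-coupled small-angle X-ray scattering (SEC-SAXS) data on the wild type at a concentration where one species dominates.

3. Read the length from the maximum dimension of the distance distribution, P(r). Compare it with the crystal, allowing for unresolved residues. At 1.5 Å per residue, a continuous helix would span about 180 Å. Around 90 Å in a highly helical sample suggests folding back.

4. Find the cross-sectional radius, Rc, from ln[qI(q)] = constant − q²Rc²/2. Here I is intensity and q = 4π sin(θ)/λ, with scattering angle 2θ and wavelength λ. Fit the linear region with qRc below about 1.3. Two helices give roughly 8–9 Å, and four give 10–14 Å. This and the length matter most, because a half-length dimer that is four helices thick points to hairpins.

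5. Fit complete models of each candidate to the whole curve. Look for χ² around 1–2, patternless residuals, and matching mass, length and thickness.

6. If hairpins are indicated, build them and refit. An extended antiparallel tetramer structure, if available, can be halved at its centre and its neighbouring helix ends joined by short loops, preserving the hydrophobic core.

7. Run replicated molecular dynamics alongside controls shifted in register by one to eight residues. A plausible model should hold its structure better than the controls.

The radius guides are empirical and do not cover mixtures or globular proteins, so measure the spacer without the enzymes attached. Until then, mark the spacing as untested.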